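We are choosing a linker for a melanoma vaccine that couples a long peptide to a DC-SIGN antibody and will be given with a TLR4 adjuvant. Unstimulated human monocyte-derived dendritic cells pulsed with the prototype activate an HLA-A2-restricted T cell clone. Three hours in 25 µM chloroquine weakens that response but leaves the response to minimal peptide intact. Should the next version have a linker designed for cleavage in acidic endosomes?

The choice depends on the processing route, so consider how the signal arises.

Roughly, displayed complexes equal M × p, where M is surface HLA-A2 and p is the fraction carrying the epitope. A simple saturating response is

R = Rmax × Mp / (K + Mp),

where K is the display giving half-maximal activation. With abundant minimal peptide, Mp far exceeds K, so R barely depends on M. With scarce processed peptide, R is proportional to Mp. Halving M then looks exactly like halving processing.

Limited evidence suggests that this chloroquine exposure lowers M, so measure it independently. Stain HLA-A2 under assay conditions and calculate, per donor,

M ratio = (drug fluorescence − background) / (vehicle fluorescence − background).

A ratio clearly below one leaves the two explanations inseparable.

Next, the route supplying p can change with TLR4 stimulation. Test 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor with and without adjuvant added alongside antigen, checking HLA-A2 and viability throughout. Sensitivity to both proteasome inhibitors, confirmed by TAP blockade, supports cytosolic processing. Choose the linker from the adjuvanted result.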